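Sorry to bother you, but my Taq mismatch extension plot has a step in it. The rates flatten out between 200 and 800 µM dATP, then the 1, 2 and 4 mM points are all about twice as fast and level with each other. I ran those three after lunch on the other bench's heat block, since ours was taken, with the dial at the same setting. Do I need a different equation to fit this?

No, keep the ordinary hyperbola for now. The step coincides with the change of heat block, so my best bet is that the second block runs warmer. Matching dials can hide a difference of several degrees, and both sets being flat suggests you were already saturated at 200 µM.

1. Measure both blocks with the same probe in a reaction tube of water. Check that the tubes fit equally snugly, since poor contact slows warming.
2. Run 400 µM and 2 mM side by side on your usual block, using one enzyme mix and prewarming for five minutes. If they match, the step came from the change of session.
3. If they match but the blocks also agree, suspect a different enzyme dilution or mix after lunch, and use one batch throughout.
4. If 2 mM is still twice as fast, check whether the high points used a different dATP stock or extra magnesium. Use one neutralized stock and keep free magnesium constant, since dATP binds it roughly one to one.

For the final curve, repeat the series on one block in shuffled order rather than rescaling the afternoon points. Add a few concentrations below 200 µM if you have little there, because those determine the half-saturation value. Whenever you have to split a series, include one shared concentration in both halves.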